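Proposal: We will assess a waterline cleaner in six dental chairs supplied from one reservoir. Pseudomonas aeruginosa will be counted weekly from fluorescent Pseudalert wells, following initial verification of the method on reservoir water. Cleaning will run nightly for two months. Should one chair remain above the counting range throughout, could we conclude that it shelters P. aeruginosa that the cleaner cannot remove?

Review: The method is verified in one habitat and then trusted to name organisms in six others. A limited survey cannot reveal which populations elsewhere share a marker, and their behaviour gets attributed to the target. A mouse line for deleting genes in brown fat illustrates this: it passes checks on major organs, yet also acts in a small brain structure that those checks omit.

Each chair's tubing is such an unsurveyed site. Another resident that made wells fluoresce would inflate the count and could discredit a useful cleaner.

I cannot say that Pseudalert will do this here. However, its Legionella counterpart, Legiolert, can give repeatedly saturated, largely false trays at one port and true positives in the same system's tank. Please add species-specific PCR on randomly selected positive wells of both sizes from every tray, sampled under containment before disposal. Where any fail, test the remainder and recalculate, or report no concentration. Claim persistence only if that chair's own wells confirm.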